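A well of untagged delivery particles can give off light in an assay meant to detect only tagged protein, possibly because particle proteins weakly activate the detection enzyme. A buffer blank stays dark, so subtracting it leaves the false signal in place, and scarce cargo is overestimated.

In fly neurons, a gene-silencing RNA hairpin with nothing to silence can activate the energy sensor AMPK, perhaps by occupying the silencing machinery. Against flies expressing no hairpin, an irrelevant gene can then seem to regulate AMPK.

In each case, the control lacks the means of delivery as well as the thing delivered.

Exercise.

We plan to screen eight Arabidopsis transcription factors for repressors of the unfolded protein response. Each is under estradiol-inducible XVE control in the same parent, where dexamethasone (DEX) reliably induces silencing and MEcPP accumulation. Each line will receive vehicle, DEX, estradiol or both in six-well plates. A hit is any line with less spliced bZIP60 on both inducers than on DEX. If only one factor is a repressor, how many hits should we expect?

Solution. Every candidate is delivered by the same means, which its control never meets. Any activity of that shared step will recur across the screen, looking each time like a separate discovery. Estradiol stands where the particle and the hairpin stood, and each factor where the tag and the target gene stood.

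We could get as many as eight hits. It is a particular fact of this system that estradiol can suppress spliced bZIP60 and BiP3 without any XVE construct, while silencing and MEcPP accumulation continue normally. The evidence is limited, so measure the size at your own dose.

Include the parent in the first run, dropping unstressed wells to make room. Give every genotype DEX plus vehicle and DEX plus estradiol. Calculate Ct(reference) − Ct(marker), find each line's change with estradiol, and subtract the parent's change. Pursue candidates whose corrected change is convincingly below zero.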